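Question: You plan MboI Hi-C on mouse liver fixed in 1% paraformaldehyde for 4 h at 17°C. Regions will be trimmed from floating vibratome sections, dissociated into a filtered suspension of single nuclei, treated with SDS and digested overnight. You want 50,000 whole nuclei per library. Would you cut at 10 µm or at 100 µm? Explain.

Model answer: Overfixation is the familiar concern, but four hours in 1% paraformaldehyde is compatible with digestion.

The thicker option suggests another difficulty, since a reagent that has to traverse dense material can leave buried targets untouched. When Hi-C is performed within intact liver sections, MboI digests poorly above about 10 µm, even where micrococcal nuclease succeeds. Hindered diffusion is the suspected reason, and such sections are cut at 8–10 µm.

That limitation requires tissue to surround the nuclei when the enzyme is added. Here they have already been dissociated, so MboI meets the same free nuclei whatever the original thickness. Meanwhile, a 10 µm slice is only about one nucleus deep, and would cut through many of those wanted whole. I would section at 100 µm, isolate the nuclei and digest as usual.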